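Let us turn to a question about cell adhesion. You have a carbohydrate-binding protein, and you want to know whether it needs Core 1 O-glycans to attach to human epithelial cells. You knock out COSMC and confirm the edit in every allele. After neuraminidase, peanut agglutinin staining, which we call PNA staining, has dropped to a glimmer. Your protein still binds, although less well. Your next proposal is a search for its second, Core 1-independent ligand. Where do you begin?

You begin by asking whether you ever removed the first ligand. COSMC is a chaperone, and the enzyme that builds Core 1, C1GALT1, is still encoded in those cells. A relative called COSMC2, once written off as a pseudogene, appears to support that enzyme inefficiently. So the glimmer may be real Core 1, and your protein may be holding on to it.

The decisive move is to knock out C1GALT1 in the same line. Run parent and both knockouts through the cytometer at the same settings, staining with PNA after neuraminidase. If the COSMC knockout sits uniformly above the synthase knockout, you probably have Core 1 left. To learn whether COSMC2 is responsible, delete it too and see whether that gap closes. Do check, because this idea rests on lectin staining in only a few lines.

Now repeat your binding assay on the verified synthase knockout. If binding disappears, you have no need to propose a Core 1-independent ligand. If specific binding persists, you have a reason to start searching.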